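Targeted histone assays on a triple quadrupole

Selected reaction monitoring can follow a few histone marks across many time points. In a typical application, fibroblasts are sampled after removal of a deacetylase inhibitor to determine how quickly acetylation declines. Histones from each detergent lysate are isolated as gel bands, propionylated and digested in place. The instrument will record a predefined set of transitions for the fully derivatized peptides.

Add 3 µl of fresh 5% (v/v) phenyl isocyanate in acetonitrile to every 10 µl of extracted peptides at pH 8.5, using a fume hood, and keep them at 37 °C for 90 minutes. The hour-long 1% treatment used for solution digests under-labels gel extracts, diverting signal into forms that these transitions never record. Weak acetylation may therefore seem to vanish early. Prolonging that treatment is an unproven remedy. As the stronger recipe reflects one laboratory's experience, confirm it on a practice band while also monitoring the unlabeled forms.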